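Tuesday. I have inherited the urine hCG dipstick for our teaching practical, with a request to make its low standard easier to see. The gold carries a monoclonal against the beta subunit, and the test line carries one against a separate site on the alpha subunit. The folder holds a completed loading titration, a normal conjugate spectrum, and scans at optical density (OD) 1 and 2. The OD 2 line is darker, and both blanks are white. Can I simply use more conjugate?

A sandwich line forms only if labeled antigen reaches it with a capture site still free. The conjugate gets a head start, so when both antibodies recognize the same or overlapping epitopes, extra detector can apparently cover those sites and fade the line. That would call for crossing loading with OD, going down as well as up.

Here the detector binds beta and the capture antibody binds a separate site on alpha. They do not compete, so I can take the darker line at face value. Loading matters even for such a pair, but that titration is already done. I will go ahead with an ordinary increase in conjugate.

1. I will keep the established loading and rerun the spectrum, to be sure the stock has not aggregated in storage.
2. I will prepare OD 1, 2, 4, 6 and 8. The first two connect my results to the existing scans.
3. I will apply the same volume to every strip, since the dose of gold depends on both OD and volume. The membrane lot, buffer and reading time will also stay fixed.
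4. At each level I will run negative urine, the low standard in urine and a clear positive, all at least in duplicate.
5. I will record line intensity and background, then take the strongest condition that leaves the blanks clean. If OD 8 wins, I will extend the series.
6. If the line is still too pale when background appears, I will try more capture antibody or another running buffer.
7. I will compare the old and new recipes on replicated serial dilutions before claiming a better detection limit.

Dose responses vary between labs, so my own strips must settle the final OD. More conjugate is the sensible next move, and background is the limit I expect to meet.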